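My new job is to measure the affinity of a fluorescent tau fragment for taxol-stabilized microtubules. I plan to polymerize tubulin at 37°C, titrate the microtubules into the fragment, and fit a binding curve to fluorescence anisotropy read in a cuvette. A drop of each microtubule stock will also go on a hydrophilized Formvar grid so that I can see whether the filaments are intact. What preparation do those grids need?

I should prepare ordinary negative-stain grids, with no serum blocks and no bead comparison. Those precautions belong to experiments in which a particle touching a microtubule on the grid is the evidence for binding. Microtubules polymerizing at 37°C adhere to Formvar unaided, so such contacts can be accidental and have to be judged against equally blocked latex beads.

My affinity comes from the cuvette. The drop used for microscopy never returns to it, and nothing that sticks to the film can change the anisotropy. In fact, I want filaments to stay on the grid so that I can inspect them.

I will apply a few microliters of stock for about a minute, rinse with taxol-containing buffer at room temperature, stain, and look over several squares for continuous tubes. The titration gets its usual controls, including fragment alone and microtubule-only blanks for scattered light. If the unblocked grids show intact polymer, I will use that stock and fit the curve as planned.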